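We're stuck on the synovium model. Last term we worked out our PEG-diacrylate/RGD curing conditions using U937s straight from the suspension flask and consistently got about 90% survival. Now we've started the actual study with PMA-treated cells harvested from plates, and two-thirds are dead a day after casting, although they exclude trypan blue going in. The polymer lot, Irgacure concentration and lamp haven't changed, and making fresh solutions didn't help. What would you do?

My best bet is that harvesting leaves the cells injured and the cure finishes them off. Trypan blue only shows that membranes are intact at that moment, and your conditions were optimized on undifferentiated cells that never needed detaching. About as likely is that PMA, which increases their capacity to make oxidants, has left them less tolerant of radicals. Poor attachment in the gel comes third.

Split one harvest four ways: replated directly, replated after the usual time in uncured precursor, cast normally, and cast with the shortest exposure that still gels. Include a suspension U937 gel as your positive control, and stain at 2 and 24 hours, counting floaters too. Death after simple replating implicates the harvest or PMA treatment, while additional death after precursor exposure suggests toxicity. Rescue by the shorter cure points to radicals or UV.

For that run, I'd rest the cells for 24 to 48 hours without PMA, then lift with Accutase for 10 to 15 minutes at 37°C, without scraping. Spin at about 200 g for five minutes and allow 30 to 60 minutes of recovery in complete medium in polypropylene. If they cling stubbornly, differentiate on temperature-responsive or ultra-low attachment plates and recheck CD11b.

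In parallel, encapsulate undifferentiated cells with your proven protocol and add PMA in the gel, sparing the macrophages both harvest and cure. THP-1 can survive better this way (200 nM PMA for 72 hours), but that varies between labs and may not carry over to U937. Start with your usual dose, and check viability through day 7 and CD11b against plate-differentiated cells before switching. Wash thoroughly before introducing other synovial cells, because they respond to PMA too.

If you need pre-differentiated cells and the cure is responsible, try 0.05% LAP at 365 or 405 nm, starting around 5 to 10 mW/cm² for one to three minutes. It absorbs much better there than Irgacure 2959, allowing shorter exposures. Check stiffness in cell-free gels first, and get cell-laden gels into medium promptly. If the replated cells thrive but both gels decline equally overnight, confirm that your RGD is tethered and try about 2 mM, since suspension cells would never have revealed an attachment problem.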